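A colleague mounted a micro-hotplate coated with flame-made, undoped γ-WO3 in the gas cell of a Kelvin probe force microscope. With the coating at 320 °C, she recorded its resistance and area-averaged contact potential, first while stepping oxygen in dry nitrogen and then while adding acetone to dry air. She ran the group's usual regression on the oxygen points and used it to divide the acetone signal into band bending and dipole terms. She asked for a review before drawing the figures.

Set the regression aside and plot resistance R and work function φ individually against oxygen concentration. Keep that reference only if both climb reversibly and ln R is straight against φ. An SnO2 coating will check the instrument and the sign of the conversion from contact potential.

The draft assumes that dry oxygen changes nothing except band bending. This form of WO3 can instead give a curve that doubles back, possibly because molecularly adsorbed oxygen alters surface dipoles. That explanation is unproven, but a scanning tip would sense such dipoles just as a large vibrating electrode does. Regression through a bent curve can produce a spurious dipole term of either sign.

If the check fails, she should display the oxygen points without a line and base the interpretation on acetone, where oxygen stayed fixed. Those data can still follow ln(R/R_air) = Δφ/(mkT), with kT about 51 meV. Finding m close to one would support depletion-controlled transport without proving constant electron affinity. A unique division into two terms must await an independently validated slope.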